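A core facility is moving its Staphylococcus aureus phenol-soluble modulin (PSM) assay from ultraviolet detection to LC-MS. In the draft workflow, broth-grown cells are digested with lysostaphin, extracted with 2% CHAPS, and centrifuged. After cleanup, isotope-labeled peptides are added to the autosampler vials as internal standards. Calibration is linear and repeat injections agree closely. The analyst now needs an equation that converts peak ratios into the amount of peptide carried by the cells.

The usual calculation multiplies the peak ratio by the internal standard amount and calls the result a cellular total, but a standard added to the vial cannot correct for peptide already thrown away.

Follow the sample to see why. The cells carry an amount C, and clearing removes an amount D. If a fraction f survives cleanup, the vial receives f(C − D). The labeled standard corrects for injection and ionization, leaving D unknown.

Nor is D negligible. Lysing before CHAPS extraction recovers less PSM than washing whole cells in CHAPS, perhaps because liberated proteins or lipids bind the peptides. Changing detectors cannot restore them. Subtracting a surface wash does not isolate the interior either, since the difference still contains D.

It follows that the assay should sample the surface without breaking the cells.

1. Collect cells from 5 ml of overnight culture, and assay the medium separately.
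2. Vortex them for 10 minutes with 300 µl of 6 M guanidine hydrochloride. Centrifuge at about 20,000g for 5 minutes.
3. Dry the wash, extract with 1 ml of 40% acetonitrile, and centrifuge. Dry 800 µl and reconstitute in 300 µl of water containing the internal standards.
4. Clarify and inject onto a reversed-phase column, diverting the salts to waste. Calibrate against N-formylated peptides.
5. For a measured mass m in an injection of v µl, calculate extractable surface PSM per ml as m / (5 × 0.8 × v/300).
6. Verify by SDS-PAGE that the wash has fewer bands than an equal cell equivalent of lysate.

The lysis effect rests on little evidence, so no standard correction factor exists. To assess it locally, prepare intact and lysed portions of one pellet, with and without a known spike before the first extract spin. Recovery equals (spiked − unspiked) / added. Re-extracting the debris with guanidine may locate missing peptide.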